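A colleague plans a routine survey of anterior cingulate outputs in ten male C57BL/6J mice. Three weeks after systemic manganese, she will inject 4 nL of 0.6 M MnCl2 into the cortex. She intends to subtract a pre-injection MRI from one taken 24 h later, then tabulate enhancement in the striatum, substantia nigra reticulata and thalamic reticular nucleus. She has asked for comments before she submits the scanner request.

The request needs an earlier delayed scan. The thalamic reticular nucleus brightens by 6 h and dims by 24 h, whereas nigral signal and striatal enhanced volume keep growing. Her table would therefore shortchange the thalamic target. A practical schedule, though not demonstrably the best, is baseline, 30 min, 6 h and 24 h. She should express each region's normalized intensity as a ratio to its 30 min value and show both delayed times. Enhanced volume belongs in its own column, as it can persist while intensity drops. I recommend approval with the two added sessions.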